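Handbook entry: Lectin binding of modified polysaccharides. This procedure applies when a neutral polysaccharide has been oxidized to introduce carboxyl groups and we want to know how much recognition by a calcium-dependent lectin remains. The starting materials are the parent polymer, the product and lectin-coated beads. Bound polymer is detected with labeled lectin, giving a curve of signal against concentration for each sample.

Only the product carries the added carboxylates, so one buffer may treat the samples unequally. With human mannan-binding lectin, 5 mM calcium can understate oxidized mannan's relative binding, even though calcium is in enormous excess.

1. Prepare Tris-buffered saline with 5, 30 and 100 mM CaCl₂, because 30 mM and above can restore part of the signal.
2. Titrate both polymers in each, down to well below 3 ng/mL, where native mannan can still saturate. Keep calcium constant through capture, washing and detection so that each curve represents one condition.
3. Include blanks and excess-EDTA controls to establish background and calcium dependence.
4. Calculate R, the oxidized concentration divided by the native concentration at equal unsaturated, blank-corrected signal. A falling R with a stationary native curve reveals a buffer effect.
5. Compare at the lowest calcium level where R plateaus, adding levels as needed, because only that gap resists calcium. Report every level.
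6. Repeat for each new lectin and polymer, since the evidence covers just one pair.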